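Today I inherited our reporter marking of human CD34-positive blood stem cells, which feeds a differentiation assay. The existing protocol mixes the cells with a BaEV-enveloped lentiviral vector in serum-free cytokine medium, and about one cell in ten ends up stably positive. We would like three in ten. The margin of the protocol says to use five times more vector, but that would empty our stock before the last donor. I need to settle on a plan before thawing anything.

The main thing to try is raising the final mixture to about 3 centipoise (cP) with methylcellulose. Normal medium sits near 0.8 cP, where vector is used inefficiently, and a bigger dose seldom pays back proportionally. NK cells gain severalfold from thickening. Support in stem cells is only preliminary, so I need a pilot.

I will dilute a 3% stock of roughly 56 kDa polymer to 0.1–0.8% and time each dilution in a capillary viscometer at 37°C. Multiplying the sample-to-water time ratio by 0.69 gives approximate cP. Interpolating log viscosity gives my target percentage, and that percentage divided by three is the fraction of each well that must be stock. The cells and vector count towards the total volume.

One donor's cells will go into plain medium and 2, 3 and 5 cP, since I expect a peak in the middle. I will retain our cytokines, use a nonsaturating dose, skip enhancers and wash at 24 hours. Around day nine, once carried-over reporter has faded, I will count live marked cells. I must also check that they still differentiate normally.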